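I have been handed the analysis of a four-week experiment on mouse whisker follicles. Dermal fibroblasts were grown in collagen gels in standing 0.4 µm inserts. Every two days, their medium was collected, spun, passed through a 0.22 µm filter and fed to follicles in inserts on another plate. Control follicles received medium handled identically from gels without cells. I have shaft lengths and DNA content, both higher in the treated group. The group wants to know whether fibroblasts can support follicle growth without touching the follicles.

A gain in DNA counts every cell in the specimen, wherever that cell came from. That matters when a fibroblast tissue shares a well with its recipient for weeks, because fibroblasts may reach a neighboring insert despite its fine membrane and coat the contents with cells and matrix. The evidence is thin and results differ between labs, so anyone using that layout should check by labeling the source and looking for the label in the recipient.

Did these fibroblasts have any such opportunity? They lived on another plate, and only spun, filtered medium ever reached the follicles. There was no shared floor and no living source nearby. The extra DNA therefore belongs to the follicles, and tracing fibroblasts would add nothing.

I will do the ordinary analysis, comparing elongation and DNA against the control medium group and reporting differences with confidence intervals. Follicles from the same mouse need to be grouped in the model. If the differences hold, I will write that fibroblast-conditioned medium supports follicle growth without cell contact.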